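How much of a catalyst's reputation belongs to its solvent? I've been reading about light-driven catalysts for protein labelling, which may be compared in a DMSO-rich mixture so that greasy iridium complexes dissolve. A rival catalyst, deazaflavin, oxidises that solvent and so hastens its own breakdown. It does much better in aqueous buffer.

My note to self is that conditions picked for one contestant can handicap the next, and that the ranking to trust is the one obtained closest to real use. Now for this week's job.

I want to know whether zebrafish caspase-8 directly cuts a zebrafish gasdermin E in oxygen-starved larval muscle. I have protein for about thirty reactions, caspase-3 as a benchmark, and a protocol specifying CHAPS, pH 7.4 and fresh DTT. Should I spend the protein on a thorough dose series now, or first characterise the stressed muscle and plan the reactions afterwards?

My buffer, like the DMSO, was chosen with other catalysts in mind, and muscle short of oxygen turns acidic. If this pair works better there, a dose series would use up my stock while underrating it in every tube, and I might call the action indirect.

There is a mammalian precedent, though it is thinly documented and unexplained. Caspase-8 cuts gasdermin E poorly in standard buffer and markedly better at pH 6.5, sharing Asp270 with caspase-3 and apparently bypassing that enzyme in acidified cells. For fish proteins I can only suspect the same.

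So the muscle comes first, and I'll measure its intracellular pH. Then I'll adjust 25 mM MES plus 25 mM HEPES to pH 7.4, 7.0 and 6.5, going lower if the cells do. Each gets 2 µM substrate with and without 100 nM enzyme, sampled at 0, 30 and 120 minutes. Any fragment should vanish with a caspase inhibitor before I spend protein on doses.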